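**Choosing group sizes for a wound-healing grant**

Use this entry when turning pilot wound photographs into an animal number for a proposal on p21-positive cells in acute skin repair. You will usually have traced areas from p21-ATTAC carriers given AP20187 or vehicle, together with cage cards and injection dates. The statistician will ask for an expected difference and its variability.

1. Confirm that pilot mice were homozygous by testing for inserted and empty loci. Heterozygotes may barely respond to one 2 mg/kg dose, inflating your calculated group size.
2. Estimate the effect over days 1–3 after dosing at wounding. Stored mRNA supplies p21 within hours, and the cells matter most early.
3. Check dermal depletion by p21 protein staining at 24 hours, because outcomes are inconsistent between labs.
4. If heterozygotes showed no effect and depletion is unverified, breed homozygotes and repeat before calculating, since killing may have failed.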